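Can one genetic switch control two sets of cells? In flies, activating a supposedly brain-specific driver can raise sleep and then lower it, like a rebound. The drop probably comes from nerve cord neurons that the driver also labels. In general, two effects under one label needn't share a source.

Exercise.

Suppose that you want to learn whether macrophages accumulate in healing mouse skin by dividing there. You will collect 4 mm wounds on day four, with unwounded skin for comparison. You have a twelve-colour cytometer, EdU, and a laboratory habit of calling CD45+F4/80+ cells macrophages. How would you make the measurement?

Solution. Two observations, accumulation and division, would be tied together by a single label in a changing tissue. If that label covers several populations, separate events can look like cause and effect. F4/80 stands in for the driver, and dendritic cells may stand in for the cord, exaggerating macrophage division.

In cold mouse brown fat, F4/80 also marks expanding monocyte-derived dendritic cells, and single-cell transcripts suggest that dendritic cells cycle while macrophages accumulate with little division. Whether wounds do this must be checked.

Fly workers silence the unwanted expression genetically, but you can subtract cells during analysis. Pulse with EdU for two hours. Gate out eosinophils and monocytes, take CD64+MerTK+ cells as macrophages, and seek CD11c+MHCII+ dendritic cells among the rest. Report counts and labelling for each, and infer macrophage proliferation only if its increase survives the subtraction.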